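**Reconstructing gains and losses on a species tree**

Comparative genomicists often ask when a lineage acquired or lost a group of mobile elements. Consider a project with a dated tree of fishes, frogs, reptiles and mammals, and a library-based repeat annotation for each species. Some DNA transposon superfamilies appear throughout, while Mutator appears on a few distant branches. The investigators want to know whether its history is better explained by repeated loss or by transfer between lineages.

The natural first move is to convert the annotations into a presence matrix and fit a model of gain and loss. However, each presence rests on a library label. One misnamed consensus can create a presence, which the model then explains with events that never happened. Vertebrate Mutator labels are particularly doubtful, although this implies no error rate for other superfamilies.

Build the matrix from protein evidence. Translate each family's consensus in all six frames, compare it with independent, trusted transposases from several superfamilies, and align it to the curated DDE catalytic domain of its supposed group. Accept it when the three catalytic residues and adjacent conserved blocks correspond, using a maximum-likelihood tree for uncertain sequences that still align. Search every assembly by tBLASTn as well, with a query from each known clade, and judge those matches identically.

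Score presence only where a family passes. Other cells are "none confirmed", even with thousands of raw hits. They are not proven absences, since ancient copies may have lost the domain. Horizontal transfer becomes worth considering if the patchy distribution survives.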